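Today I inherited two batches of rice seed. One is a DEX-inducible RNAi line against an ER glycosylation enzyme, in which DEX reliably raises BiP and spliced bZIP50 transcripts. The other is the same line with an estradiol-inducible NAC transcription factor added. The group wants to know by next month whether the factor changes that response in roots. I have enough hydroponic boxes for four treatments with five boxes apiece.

My first instinct is to give the double line mock, DEX, estradiol or both. The trouble is that the factor would be induced only in roots exposed to estradiol. If the chemical lowers my markers, I could report false protection or overlook a real enhancement.

That can happen in Arabidopsis, where estradiol can weaken MEcPP-driven unfolded protein response markers in plants with no XVE construct. Silencing and MEcPP stay the same, so routine checks give no warning. The evidence is sparse and rice may differ, which means I need the parent under both inducers in this first run.

1. I will give up the unstressed treatments, since DEX induction is established. Groups 1 and 2 will be the RNAi parent with DEX plus vehicle and DEX plus estradiol. Groups 3 and 4 will be the double line treated in the same two ways.

2. On spare seedlings, I will find the smallest dose and briefest exposure that dependably produce the protein.

3. I will germinate without estradiol, because it can stunt Arabidopsis at that stage, then treat and harvest all groups together.

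4. I will confirm protein induction and comparable knockdown throughout.

5. For each box and marker, I will compute y = Ct(reference) − Ct(marker), then average by group. Estradiol's own log2 effect is y2 − y1, and the factor's is (y4 − y3) − (y2 − y1).

6. I will test the genotype × estradiol term in a two-way ANOVA and report its confidence interval. Matching declines would point to estradiol.

7. I will compare groups 1 and 3 for leaky expression or an insertion effect.

This will not show induction over baseline or what the factor does without stress, so vehicle-only and estradiol-only groups get any boxes that come free. If estradiol nearly erases the response, or induction needs long exposure, I will compare independent constitutive overexpressors with the parent instead.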